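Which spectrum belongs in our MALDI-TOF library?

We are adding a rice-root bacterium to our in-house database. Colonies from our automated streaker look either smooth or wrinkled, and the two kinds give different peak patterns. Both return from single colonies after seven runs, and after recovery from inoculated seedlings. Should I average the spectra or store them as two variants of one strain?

Best answer: Do neither yet. Tightly associated organisms can stay together through streaking and plant passage, so you may be recording two bacteria. Vortex one colony in buffer with sodium deoxycholate for five minutes at maximum speed. No dose is established, so test dilute concentrations against a detergent-free control and choose one that spares both types. Dilution-plate, incubate for at least a week, and replate and DNA-fingerprint several of each. True-breeding, genetically distinct lines need separate entries with fresh spectra. Call them variants only if they match genetically.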